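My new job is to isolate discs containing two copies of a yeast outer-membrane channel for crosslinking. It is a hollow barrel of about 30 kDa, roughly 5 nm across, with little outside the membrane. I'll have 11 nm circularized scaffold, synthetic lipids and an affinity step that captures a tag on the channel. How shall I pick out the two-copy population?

Most people would fret about empty discs, but those will wash through the affinity step.

My instinct is to take the biggest particles, which makes one measurement stand for composition. When different forms measure alike, people tend to see the one they wanted. On brain blots, full-length amyloid precursor protein runs so near its secreted fragment that it gets counted as secreted. My equivalent would be calling the leading size-exclusion peak pairs, and then taking absent crosslinks to mean that the channels never touch.

In a comparable barrel, pairs trail singles and can co-elute with singles in a smaller scaffold. The second copy probably ousts lipid from a belt that can't expand. I can only suspect this for the yeast protein, but 10 nm of barrels would crowd a 9 nm bilayer. I'll save each peak separately, pencil in the later one as pairs, and count copies in cryo-EM class averages from both before crosslinking.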